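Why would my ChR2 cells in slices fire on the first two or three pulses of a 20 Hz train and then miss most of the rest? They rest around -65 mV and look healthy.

Most likely ChR2 is desensitizing. Its current is largest on the first pulse and takes seconds to recover fully, so at 20 Hz it quickly shrinks, and a cell that started just above threshold begins to miss. Spike adaptation can add to this. The other main possibility is depolarization block from pulses that are too long or bright.

Look at the voltage during the misses. If the cell repolarizes between pulses and gives subthreshold bumps, it needs more drive. Try 2 to 5 ms pulses centered on the soma, raising irradiance stepwise to around 10 mW/mm². If it sits on a plateau near -40 mV with shrinking spikes, lower the power and shorten pulses to 1 or 2 ms. Either way, leave 20 to 30 seconds between trains, and limit blue light while finding cells.

To separate the opsin from the cell, inject brief current pulses at 20 Hz. If it follows those, record the light train in voltage clamp at -70 mV to see how far the photocurrent falls. If it can't follow even strong injections, use 5 or 10 Hz.

Should currents stay too small at full power, allow longer expression if you're using virus, typically four to six weeks. If you need reliable 20 Hz and tuning fails, switch to a faster opsin such as ChIEF or Chronos.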